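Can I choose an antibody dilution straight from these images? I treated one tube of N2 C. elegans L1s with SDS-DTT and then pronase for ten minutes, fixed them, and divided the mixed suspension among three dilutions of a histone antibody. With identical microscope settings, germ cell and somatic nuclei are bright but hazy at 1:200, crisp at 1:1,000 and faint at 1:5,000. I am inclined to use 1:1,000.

Yes, use 1:1,000. Faint staining can mislead when you compare separately digested strains, because they may need very different pronase times before antibody can enter. In that setting, each tube has to be watched and stopped as fragments and single cells start to accumulate. Your larvae, however, came from one strain and one digestion, and you divided them only after fixation. All three portions therefore share the same permeabilization, and the crisp internal nuclei show that it was adequate. Read this as an ordinary titration and take the best signal relative to background.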